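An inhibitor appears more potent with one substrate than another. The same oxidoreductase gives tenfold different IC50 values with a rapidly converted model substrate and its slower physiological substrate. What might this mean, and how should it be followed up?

My first bet is that the two assays sit at different substrate concentrations relative to Km. For a competitive inhibitor, IC50 = Ki(1 + [S]/Km), so running one substrate at Km and the other at 20 times Km gives a tenfold shift with the same Ki.

Measure both Km values and repeat the curves with each substrate at its Km, matching pH, cofactor, solvent and preincubation. If the gap persists, consider these causes:

- The slow assay may need so much enzyme that it depletes the inhibitor. Suspect this if IC50 approaches the enzyme concentration and rises with it. Use less enzyme or fit the Morrison equation.
- The substrates may have different rate-limiting steps, changing which enzyme form accumulates. An inhibitor that binds the enzyme's complex with product cofactor looks stronger when cofactor release is limiting, often with the fast substrate. Vary substrate and inhibitor together for each reaction and compare the inhibition patterns.
- Slow binding may favour the longer assay. Compare 0 and 30 minutes of preincubation, then allow enough time for equilibration.
- The compound may distort one readout. Test it against product standards without enzyme. If you follow NADPH fluorescence, also check that inhibited slopes clearly exceed enzyme-free blanks at each dose, since background can swamp a slow reaction even when it gave a good Km. If either check fails, stop the reactions and measure product by HPLC, LC-MS or GC-MS.

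If the difference survives, report both values with their conditions, and rank compounds using the physiological substrate.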